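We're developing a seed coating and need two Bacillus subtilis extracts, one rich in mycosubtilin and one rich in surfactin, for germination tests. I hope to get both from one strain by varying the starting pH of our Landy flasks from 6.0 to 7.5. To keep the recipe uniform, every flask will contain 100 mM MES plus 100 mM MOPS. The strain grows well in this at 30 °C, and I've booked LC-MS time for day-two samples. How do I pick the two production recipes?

Take the MES out first. At 100 mM it can cut both lipopeptides severalfold, and healthy growth doesn't rule that out. Putting it in every flask risks suppressing the entire screen. The evidence comes from a single strain and doesn't cover blends, so you can check yours by running the blend beside MOPS alone at pH 6.5.

For the main series, dissolve 20.9 g/L MOPS free acid in the complete medium, adjust each portion at 30 °C and filter-sterilize. Run triplicates and include an unbuffered set. Accept somewhat more drift, especially from pH 6.0, where MOPS is weak.

Next, extend your instrument booking. Measure both compounds, biomass and pH every 12 hours through at least day three, and continue if either titer is climbing. Surfactin can remain low for two days and then surge, while mycosubtilin can fall during stationary phase. Timing may therefore help separate your two extracts.

Finally, tabulate the mycosubtilin-to-surfactin ratio for every combination of pH and time. Choose the highest and lowest ratios that supply enough material, and confirm both in fresh cultures.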